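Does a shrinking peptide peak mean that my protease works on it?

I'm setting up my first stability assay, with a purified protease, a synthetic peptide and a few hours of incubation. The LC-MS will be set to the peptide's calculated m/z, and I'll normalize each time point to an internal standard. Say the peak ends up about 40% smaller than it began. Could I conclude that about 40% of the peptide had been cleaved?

That peak alone can't tell you. An oxidized peptide also vanishes from the window, even though its backbone is whole. This is known for human Elabela-32 with rat neprilysin, where the oxidized share can near one half in two hours without detectable cleavage. For your pair, it is a risk to check.

Take full scans at the beginning and end of the reaction. Look for fragments and for full-length ions shifted upward by 16/z per oxygen, where z is the charge. If your peptide has a disulfide loop, a cut inside it adds 18 Da, so reduce any doubtful sample.

If oxidation is negligible throughout, or fragments quantitatively explain the loss, your reading stands. Otherwise, measure the oxidized and unmodified forms at every time point, sum their areas, normalize to the internal standard and divide by the starting value. This assumes similar response per mole, so try an oxidized calibration standard first if the sum drifts with oxidation and no fragments show. Call the loss cleavage when the sum declines and fragments rise.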